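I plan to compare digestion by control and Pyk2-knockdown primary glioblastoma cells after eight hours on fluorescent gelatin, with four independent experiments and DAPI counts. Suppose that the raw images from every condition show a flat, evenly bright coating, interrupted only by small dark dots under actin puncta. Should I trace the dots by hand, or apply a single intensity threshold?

Any assay that loads a delicate attachment risks confusing detachment with the process of interest. Flow, for instance, can pluck membrane bulges off antibiotic-treated bacteria, probably explaining part of their longer apparent survival.

Your equivalent would be Pyk2-knockdown cells tearing the gelatin, probably by tugging harder, so that holes get counted as digestion. For that to bias a result, the coating must actually have moved, leaving sharp gaps and bright folds. You describe flat gelatin after the full incubation in every condition, knockdown included, with dots where digestion is expected.

Use the threshold, which is faster and more consistent than tracing. Choose one value that separates intact gelatin from clear digestion, apply it to both groups, and divide degraded area by nuclei for each coverslip. Then compare the groups across your four experiments.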